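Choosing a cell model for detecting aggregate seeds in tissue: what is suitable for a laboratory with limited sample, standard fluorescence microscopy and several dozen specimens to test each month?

I would use a stable HEK293 or HEK293T reporter line expressing a fluorescently tagged form of your protein, seeded by lipofection in 96-well plates. It needs only micrograms of tissue protein, produces inclusions that are easy to count on a standard microscope, and can handle your monthly load in a few plates.

Match the reporter to the seed. Tau repeat domain P301S lines suit Alzheimer's disease and P301S mouse tissue, although Pick's disease calls for a three-repeat reporter. For synuclein, A53T YFP lines respond well to multiple system atrophy but often poorly to Parkinson's extracts. Even a sequence-matched reporter can miss tissue seeds, possibly because slow-growing aggregates are diluted by cell division. For example, for brain from E46K synuclein mice inoculated with E46K fibrils, use a full-length reporter carrying both E46K and the faster-aggregating A53T. Before committing to a line, test it on tissue known to contain aggregates, since recombinant fibrils can behave differently. FRET lines can simply be imaged in the YFP channel.

These are reasonable starting conditions:

- Homogenise frozen tissue at 10% weight per volume in PBS with protease inhibitors, sonicate, clarify at about 3,000 g for five minutes, and freeze single-use aliquots.
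- Plate about 15,000 cells per well on poly-D-lysine the day before seeding.
- Add 0.3, 1 and 3 micrograms of protein in triplicate, complexed with about 0.5 microlitres of Lipofectamine 2000 per well. Once you know the responsive range, one or two doses will do.
- Fix at 48 to 72 hours (about four days for synuclein), stain the nuclei, and image fixed positions at 20x. Use CellProfiler or Fiji to score the percentage of cells with inclusions.

Include lipid alone, matched negative tissue and a known positive on every plate. Make a large batch of that positive at the outset so that you can compare results between months, and freeze plenty of early-passage cells because background can drift.

If known positives are too weak, enrich the seeds by sarkosyl extraction or phosphotungstate precipitation, provided you can spare the tissue. RT-QuIC is the better choice for minute samples or Parkinson's synuclein if you can borrow a shaking fluorescence plate reader. Primary neurons are worth their extra weeks of work mainly when you need to study natural uptake or toxicity.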